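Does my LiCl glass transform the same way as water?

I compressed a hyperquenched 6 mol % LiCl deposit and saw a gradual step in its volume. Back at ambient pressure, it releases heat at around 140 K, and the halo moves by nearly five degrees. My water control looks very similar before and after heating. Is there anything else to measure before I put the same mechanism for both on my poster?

Polyamorphic forms have distinct glass transitions, while a merely relaxing glass keeps one, even though its exotherm and halo shift can resemble water's. Heat a pressure-annealed sample at 30 K/min just past the exotherm, anneal near 128 K for 30 minutes, cool and repeat. Look hardest at the first scan, where a transition near 120 K supports polyamorphism. Infer relaxation, likelier here, only if that is missing and both scans share a concentrated solution's large step near 140 K. Other labs' findings are mixed, so confirm this by tracking the halo every 2 K.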